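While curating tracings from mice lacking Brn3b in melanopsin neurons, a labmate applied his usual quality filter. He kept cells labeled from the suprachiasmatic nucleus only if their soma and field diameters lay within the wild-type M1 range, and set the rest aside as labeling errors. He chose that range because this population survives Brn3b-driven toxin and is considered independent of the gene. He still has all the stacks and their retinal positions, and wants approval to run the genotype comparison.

He should restore the excluded cells first, because the filter can discard the very effect he is testing. Toxin survivors can express enough Brn3b to rely on it. Across melanopsin subtypes, less Brn3b goes with smaller size, and deletion can carry M1 cells beyond their normal range even though they already have the least.

Identity should rest on retrograde label, melanopsin staining and dendrites stratifying in the outer part of the inner plexiform layer, a feature that deletion largely preserves. Every cell meeting those criteria belongs in the analysis, whatever its size. He should then compare ventral with ventral and dorsal with dorsal, expecting greater shrinkage ventrally, where expression tends to be higher.

That regional pattern has only modest support. He can check it with fluorescent in situ hybridization in labeled control cells, recording mean intensity less background and using mutant retina to verify the probe. Cell counts will help distinguish shrinkage from loss of larger neurons. Finally, any behavioral follow-up should measure onset variability and the fraction of activity in the light, since these mice should still entrain, only less tightly.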